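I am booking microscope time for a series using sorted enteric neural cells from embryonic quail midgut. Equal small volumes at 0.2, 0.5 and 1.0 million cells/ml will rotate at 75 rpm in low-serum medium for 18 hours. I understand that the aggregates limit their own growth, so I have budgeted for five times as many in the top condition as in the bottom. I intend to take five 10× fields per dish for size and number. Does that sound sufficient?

Scaling the count with input is the usual approach, but it assumes that limited growth means fixed size. Expect your lower two densities to give similar diameters and the highest to give smaller aggregates, well over five times as numerous as at the lowest. Arguing that more collisions make bigger aggregates misses by even more.

Crest cells form a poorly adhesive surface around the neurons. Dense cultures may start many clusters that run out of free cells and seldom fuse, though nobody has established that explanation. The trend itself rests on one group's work, so begin with a pilot.

1. Run 0.2 and 1.0 million cells/ml, counting after the cells recover from sorting. Keep timing, speed and sort gates identical, since longer culture, fast rotation and neuron enrichment all increase diameter.

2. Revise your budget. These cells scarcely proliferate, so at equal packing the count ratio is 5 × (f_high/f_low) × mean(d_low³)/mean(d_high³), where f is the fraction incorporated and d is diameter. For illustration, diameters a quarter smaller with equal incorporation would mean about twelve times as many.

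3. Try 20× phase contrast on the densest sample and confirm that you can outline its smallest aggregates.

4. Let the sparsest sample determine field number. Divide a target of at least 50 by its count per field. If it shows four per field, you need thirteen fields.

5. For diameters, allow five minutes of settling, pipette the bottom 20 µl into a non-adhesive dish and swirl the aggregates inward. For number, tile the complete sample, since those central fields would mislead you.

6. Write down inclusion rules first, and log small or loose clusters separately. Dropping them could erase the size difference.

7. Repeat on fresh preparations. Should diameter fall while number rises only fivefold or less, look for cells that died or never joined.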